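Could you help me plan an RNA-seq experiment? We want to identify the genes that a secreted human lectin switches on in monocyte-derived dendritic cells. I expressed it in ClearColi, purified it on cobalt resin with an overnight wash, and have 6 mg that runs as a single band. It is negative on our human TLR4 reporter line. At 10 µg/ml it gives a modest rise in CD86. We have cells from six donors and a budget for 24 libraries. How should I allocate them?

Treat the lectin with polymyxin B resin and check it on CD14-rich monocytic reporters before making any libraries. ClearColi's lipid IVA does not activate human TLR4, but the bacteria still make other stimulants that survive long column washes. Your reporter misses them, and they could produce both the CD86 rise and a convincing expression signature in every donor. The resin can strongly reduce this activity, possibly because TLR2-stimulating lipoproteins follow lipid IVA onto the beads.

1. Dialyze into phosphate-buffered 150 mM NaCl at pH 7.4, adjust to 1 mg/ml, and reserve an untreated sample.
2. Wash 200 µl of resin per milligram of lectin twice with endotoxin-free PBS.
3. Mix continuously for 8 hours at room temperature. These conditions have little testing behind them, so check stability and recovery on a small portion first.
4. Remove the beads, sterile-filter, remeasure the concentration, and freeze aliquots.
5. Titrate treated and untreated lectin at matched concentrations spanning 10 µg/ml on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Use 50,000 cells in 100 µl, with buffer, ultrapure LPS and synthetic lipopeptide controls. Read fluorescence in viable cells after 24 hours.

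The choice of cells matters. Reporters lacking the added genes can detect synthetic lipopeptide well yet barely register these contaminants, probably because CD14 amplifies the response.

Proceed when the working dose is indistinguishable from buffer. If activity remains, use fresh resin or move to mammalian expression.

Then sequence four conditions per donor: buffer, treated lectin, an identically processed empty-vector preparation, and mammalian-expressed lectin. Include donor as a blocking factor. A quiet reporter does not prove complete removal, so base your gene list on changes that distinguish treated lectin from the empty-vector control and recur with the mammalian version.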